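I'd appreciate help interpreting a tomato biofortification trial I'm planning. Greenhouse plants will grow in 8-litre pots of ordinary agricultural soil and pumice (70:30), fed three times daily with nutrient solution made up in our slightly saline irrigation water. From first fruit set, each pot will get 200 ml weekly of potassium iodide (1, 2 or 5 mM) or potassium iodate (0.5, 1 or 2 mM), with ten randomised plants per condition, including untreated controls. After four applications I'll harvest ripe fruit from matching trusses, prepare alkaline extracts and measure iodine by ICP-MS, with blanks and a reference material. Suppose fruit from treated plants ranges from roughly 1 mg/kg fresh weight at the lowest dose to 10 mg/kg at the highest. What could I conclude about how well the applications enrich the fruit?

You could conclude that the applications enrich the fruit strongly, with more iodine at higher doses. A 100 g serving would supply about 100 to 1,000 µg, against an adult requirement of 150 µg daily. Your lowest dose is therefore already useful, while the highest reaches the region of the upper intake limits, 600 to 1,100 µg daily.

Saline water and soil do supply some iodine, but to explain these results they would have to put around 1 mg/kg into the fruit. Unsupplemented tomatoes typically contain roughly a few hundredths of that or less. Your controls also share the same water and soil, so subtracting their mean removes this small contribution.

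Report the increase over controls for each treatment, with confidence intervals based on the ten plants. Compare iodide with iodate at 1 and 2 mM, where both supply equal iodine, about 100 and 200 mg per pot in total. For everyday eating, the doses giving 1 to 2 mg/kg are the ones to pursue.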